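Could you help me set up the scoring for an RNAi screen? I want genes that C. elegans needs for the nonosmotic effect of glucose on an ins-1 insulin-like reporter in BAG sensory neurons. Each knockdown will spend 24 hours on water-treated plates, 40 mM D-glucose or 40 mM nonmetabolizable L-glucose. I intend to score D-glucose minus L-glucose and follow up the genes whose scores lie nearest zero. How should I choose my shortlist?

Add a parallel 40 mM sorbitol group for every knockdown and the empty-vector control before ranking anything. In C. elegans, both glucoses lower this BAG reporter at your dose and timing, whereas sorbitol, which adds the same osmolarity, does not. Your subtraction would erase real signal, so normally responding worms could look like hits. Estimate each glucose's differences from water and sorbitol, with confidence intervals. Where L-glucose departs from both, stop treating it as background. Score D-glucose minus sorbitol, and shortlist knockdowns that shrink that difference relative to empty vector.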